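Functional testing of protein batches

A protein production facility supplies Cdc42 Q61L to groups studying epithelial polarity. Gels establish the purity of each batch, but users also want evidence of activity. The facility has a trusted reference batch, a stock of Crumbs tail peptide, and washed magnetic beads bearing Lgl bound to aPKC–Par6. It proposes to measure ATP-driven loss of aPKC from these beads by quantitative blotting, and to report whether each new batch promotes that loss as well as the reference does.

An activity test must be able to fail an inactive batch. With freshly washed beads this one may not, because ATP by itself frees most of the kinase in two or three minutes. Cdc42 and Crumbs are thought to help ADP leave the stalled enzyme, but purified complexes largely act as though their ADP has already gone. Returning it makes release depend on the regulators again.

First, suspend the beads in 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP, and cool them to 16 °C. Loading for 10–15 minutes and retaining the ADP are reasonable starting choices that require confirmation.

Second, qualify each bead preparation, since nucleotide content has been deduced rather than measured and may vary. Loaded beads should lose far less kinase to ATP alone than unloaded beads, while reference Cdc42 plus peptide should restore nearly full release in about a quarter of an hour. A lingering early burst calls for longer loading or more ADP.

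Third, withdraw the time-zero portion. Supply 1.4 µM test Cdc42, 100 µM GTPγS and 100 µM peptide, with 100 µM ATP directly afterward. Prolonged warm contact with the regulators can remove about half the complex before ATP arrives.

Fourth, keep the tubes at 16 °C and collect beads after 2.5, 5, 10 and 15 minutes. Rinse each portion promptly, once, in Tris-buffered saline containing 0.1% Tween-20, and add gel loading buffer.

Finally, scale each kinase-to-bait ratio to time zero and fit F(t) = P + (1 − P)exp(−kt), with P the fraction never released. Report k(1 − P), or the early slope for sluggish reactions, beside the reference and ATP-only values. Include each regulator separately with ATP, both without ATP, and an AMP-PNP control, which should not support nucleotide-driven release. Grading batches is an unvalidated use, so confirm that diluted reference protein scores lower.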